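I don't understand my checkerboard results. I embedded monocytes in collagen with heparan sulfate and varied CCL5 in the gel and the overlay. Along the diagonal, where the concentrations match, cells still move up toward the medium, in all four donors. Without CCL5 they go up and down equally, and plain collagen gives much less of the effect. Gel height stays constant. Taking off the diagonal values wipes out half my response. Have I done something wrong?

Probably not. My best bet is that your diagonal contains a real gradient. Heparan sulfate binds CCL5, lowering the free concentration in the gel, so matching the amounts added leaves more free CCL5 in the overlay. That fits both the CCL5 dependence and the weaker effect in plain collagen. Chemokinesis alone shouldn't favour up over down, so subtracting the diagonal probably removes real chemotaxis.

There are three possibilities worth separating:

- To test binding, make cell-free gels and measure overlay CCL5 by ELISA over time, alongside plain collagen and no-gel wells. Extra loss with heparan sulfate shows the gel is acting as a sink. Use low-binding tubes and about 0.1% BSA, since CCL5 is sticky.
- Monocytes may also consume CCL5, which could explain the residual effect in plain collagen, though collagen itself may bind a little. If it's consumption, the bias should shrink at a quarter of the cell density.
- Faster cells may pile up at the surface, or escape a starting position near the bottom. Check by tracking only cells that start mid-gel.

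Next time, hold the gel dose fixed and titrate the overlay downward. The concentration where vertical bias disappears is your working no-gradient control. If that proves awkward, use a CCL5 mutant with reduced glycosaminoglycan binding, which should lose most of the extra bias.

For now, report the full checkerboard unsubtracted, with speed and direction separately, and label concentrations as nominal. Judge direction against the CCL5-free wells, and use the diagonal's speed increase over those wells for chemokinesis. Check that wells with CCL5 only in the gel show a downward bias, though it needn't be equally large.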